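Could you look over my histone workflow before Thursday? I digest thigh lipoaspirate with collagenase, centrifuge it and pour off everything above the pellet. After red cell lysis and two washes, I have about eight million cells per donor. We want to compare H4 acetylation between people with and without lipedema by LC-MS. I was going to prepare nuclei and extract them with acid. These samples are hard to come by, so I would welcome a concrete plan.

Your workflow suits these cells. Adipose samples cause trouble when the material is the floating layer of mature adipocytes, where a nuclear preparation can forfeit half the histone or more. That layer is better disrupted straight into 0.33 M sulfuric acid, with the oil taken off later. You pour it away and keep the stromal vascular fraction, whose cells carry little lipid. Isolating their nuclei works well and usefully removes cytoplasm.

1. Suspend each sample in 1.5 mL of cold 10 mM Tris at pH 8.0, 1 mM KCl, 1.5 mM MgCl₂ and 1 mM DTT. Include protease inhibitors, plus 10 mM sodium butyrate to protect acetylation.
2. Rotate for 30 minutes at 4°C, then collect nuclei at 10,000 × g for 10 minutes.
3. Extract them in 600 µL of cold 0.2 M sulfuric acid for 2 hours.
4. Remove insoluble material with 10 minutes at 16,000 × g.
5. Bring the supernatant to 25% trichloroacetic acid on ice, pellet the protein and rinse it twice with chilled acetone.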